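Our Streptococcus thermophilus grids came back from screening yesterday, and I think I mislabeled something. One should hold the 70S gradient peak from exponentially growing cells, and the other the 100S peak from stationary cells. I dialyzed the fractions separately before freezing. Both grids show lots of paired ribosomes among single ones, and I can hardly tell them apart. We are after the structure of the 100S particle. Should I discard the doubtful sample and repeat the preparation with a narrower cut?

Keep it. Correctly labeled samples can look like this, and both may contribute to your structure.

Streptococci carry long hibernation promoting factor (HPF), a protein that dimerizes on its own. When only one ribosome is attached to an HPF dimer, the complex belongs in the 70S peak. It probably picks up an unoccupied ribosome after you collect it, so a narrower cut is unlikely to help. Harvesting during growth is no guarantee either, because pairing should depend on the ratio of HPF to ribosomes, and a modest supply leaves many partners available.

Here is what I would do.

1. Record data from both grids as potential dimer sources. If you also need a sample free of dimers, prepare it from a mutant with HPF deleted or its C-terminal dimerization domain removed.
2. Reload a little dialyzed 70S on a gradient and probe it for HPF by immunoblot. A 100S peak would establish pairing before vitrification. This is worth doing because the explanation is an inference from limited evidence in a different species.
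3. Mark dimers (D) and monomers (M) manually in part of each dataset, and calculate 2D/(2D+M). That is the proportion of imaged ribosomes in dimers, and it need not match the proportion in living cells.
4. See whether autopicking reproduces your marks. The lack of central density pulls whole-dimer picks sideways, and monomers can persist through 2D and 3D cleanup. If so, select particles yourself.
5. Look for a consistent contact between the two 30S subunits, which random neighbors will lack. Expect several rotational states.
6. Run a combined classification while tracking which grid each dimer came from. Classes that draw on both grids justify pooling.
7. Apply a soft mask to one subunit or one ribosome for refinement. This should give far more detail than refining the flexible pair as a whole.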